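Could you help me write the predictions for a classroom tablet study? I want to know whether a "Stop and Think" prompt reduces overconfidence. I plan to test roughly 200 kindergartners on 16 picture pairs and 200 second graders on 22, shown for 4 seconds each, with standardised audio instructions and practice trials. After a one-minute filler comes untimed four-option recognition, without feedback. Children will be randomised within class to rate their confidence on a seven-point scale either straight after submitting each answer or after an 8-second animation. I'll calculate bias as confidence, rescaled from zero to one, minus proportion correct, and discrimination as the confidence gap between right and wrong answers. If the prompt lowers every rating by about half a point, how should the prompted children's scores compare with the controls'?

I first wonder whether the pause changes accuracy. Each answer is submitted before its animation, so only later items are affected, through roughly two to three extra minutes of testing. Accuracy would have to rise by about eight percentage points to mimic your effect, or fall that much to cancel it. With untimed picture recognition, I expect a much smaller difference, and you can check it directly.

Confidence scales were developed largely with adults and assume graded use, whereas kindergartners often choose the top rating. That could limit discrimination in both conditions, but it leaves room for ratings to fall. The bottom of the scale would matter only if many wrong answers already received the lowest rating, which seems unlikely in overconfident children.

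Half a point across six scale intervals is about 0.08, so I would predict bias about 0.08 lower in prompted children in both grades, with similar accuracy. Discrimination should be unchanged, because subtracting the same amount from confidence in right and wrong answers preserves their gap. Provided controls are overconfident, the prompt would reduce overconfidence without making children better at telling when they are right.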